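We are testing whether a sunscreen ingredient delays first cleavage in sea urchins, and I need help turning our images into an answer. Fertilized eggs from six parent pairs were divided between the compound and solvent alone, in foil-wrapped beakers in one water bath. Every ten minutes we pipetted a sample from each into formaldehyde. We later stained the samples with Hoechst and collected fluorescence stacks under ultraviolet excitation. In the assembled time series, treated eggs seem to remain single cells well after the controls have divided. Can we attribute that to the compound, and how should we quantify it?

Your solvent controls are the right reference, and the design needs no additions. Had you followed living, stained eggs under ultraviolet light, the compound could have made them more susceptible to the illumination, producing a delay that equal exposure of the controls would not cancel. That would call for unfilmed eggs from both treatments. Your eggs developed under foil and were in formaldehyde before they encountered either dye or microscope, so imaging had no opportunity to affect cleavage.

1. Code the image files so that the scorer knows neither treatment nor sampling time.

2. Choose fields by a fixed rule and score about a hundred fertilized eggs per sample. Count an egg as cleaved once it has two or more complete cells, and list damaged eggs separately.

3. Plot the fraction cleaved against time since fertilization for each beaker.

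4. Interpolate the time at which half the eggs have cleaved. If the samples on either side were taken at t1 and t2, with fractions f1 and f2, that time is t1 + (0.5−f1)(t2−t1)/(f2−f1). If a beaker never reaches half, report its time as later than the last sample and rely on the fractions in step 6.

5. Subtract the solvent time from the treated time for each parent pair. Report the mean delay with a paired t confidence interval, treating the six crosses as the replicates.

6. Compare the final fractions cleaved in the same paired way. A curve that catches up indicates a delay, whereas a lower plateau suggests that some eggs remain blocked over the period sampled.

7. Classify the DNA in uncleaved eggs. A single interphase nucleus, condensed chromosomes and two separate nuclei point to holdups before mitosis, within mitosis and in cytokinesis, respectively.

If the interval for the delay lies above zero, conclude that the compound slows first cleavage at the concentration tested.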